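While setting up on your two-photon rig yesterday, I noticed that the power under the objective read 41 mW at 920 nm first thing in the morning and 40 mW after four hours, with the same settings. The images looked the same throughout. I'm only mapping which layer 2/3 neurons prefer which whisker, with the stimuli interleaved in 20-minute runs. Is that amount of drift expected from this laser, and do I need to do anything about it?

Yes, that is normal, and you don't need to do anything about it. A change from 41 to 40 mW is about 2.5% over four hours, which is ordinary for power measured at the objective as the laser, modulator and room warm up. It is also close to the repeatability of the measurement, since repositioning the sensor or rounding on the display can account for much of a milliwatt.

Two-photon signal scales with the square of power, so at most you lost about 5% of your brightness across the session, or less than half a percent per run if the drift was steady. Calculating ΔF/F against a local baseline removes nearly all of that, and because your stimuli are interleaved, whatever remains affects every whisker equally and won't change a neuron's preference.

Carry on with the same settings, and keep noting the power at the start of each day, after 30 to 60 minutes of warm-up. I would only look into it if it shifted by around 10% within a session, fell steadily over several days, or the images began to flicker or dim.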